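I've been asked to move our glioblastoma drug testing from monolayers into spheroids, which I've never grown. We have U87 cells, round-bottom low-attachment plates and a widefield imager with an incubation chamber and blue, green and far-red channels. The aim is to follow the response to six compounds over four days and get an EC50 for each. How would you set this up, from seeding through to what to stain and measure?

Seed 1,000 cells per well in 100 µL, spin at 200 g for three minutes and fill the outer wells with PBS. U87 should form 300 to 400 µm spheroids within three or four days.

Image, then add 100 µL of 2x compound, avoiding aspiration. Use nine threefold dilutions in quadruplicate, matched DMSO and a 1 µM staurosporine control. Include SYTOX Green at about 100 nM final for death, but skip Hoechst, which is toxic over days.

Capture brightfield and green at 4x every 12 hours. Fit four-parameter curves to day four area, normalised to starting area and then vehicle, across three independent runs. Green signal separates killing from arrest. If spheroids disintegrate, area misleads, so finish with CellTiter-Glo 3D and fit that instead.

For a far-red viability readout, try 20 nM LysoTracker Deep Red for the last eight hours. It marks the living outer layers, so total fluorescence should fall with dose. Validate it against CellTiter-Glo in U87.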